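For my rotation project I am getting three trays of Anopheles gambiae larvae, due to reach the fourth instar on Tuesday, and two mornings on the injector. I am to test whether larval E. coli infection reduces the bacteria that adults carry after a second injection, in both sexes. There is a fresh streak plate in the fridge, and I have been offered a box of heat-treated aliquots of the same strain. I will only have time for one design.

I'll start a culture from the streak plate on Monday. The aliquots would save effort and keep infection out of the pupae, but they could cost me the answer. Anopheles gambiae larvae given heat-killed E. coli grow into adults whose loads after challenge are hardly different from controls. With live E. coli, I can expect roughly 60–80% fewer bacteria than in adults from untreated larvae. A flat result from the aliquots alone would not tell me what infection does.

Why the difference? It can't simply be that the stimulus must live, because undegradable microspheres take loads down by about 60%. Dead cells may be degraded too soon, or a single dose of them may be too feeble. I don't need to resolve that to choose my treatment.

On Tuesday I'll pool the trays and deal early fourth instars into four groups. The main group gets 69 nL of live E. coli in LB, about 34,000 colony-forming units, in the mesothorax. The second gets 69 nL of sterile LB, and the third is left alone. The fourth, there only for comparison, gets part of my own culture heated at 95°C for 10 minutes.

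I'll cage adults by treatment and emergence date. My second injector morning goes to five-day-old adults from all four groups, each receiving live E. coli in the thorax. After 24 hours I'll homogenize them individually, plate dilutions, and then count colonies. Treated females get compared with untreated and broth-injected females, and likewise for males.

For the rotation talk, I'll call a reduction immune activation across life stages. Larval bacteria can persist into adults, and this design doesn't show immunity returning to rest, so "priming" stays off the slides. I'll decline the box and reserve the shaker for Monday night.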